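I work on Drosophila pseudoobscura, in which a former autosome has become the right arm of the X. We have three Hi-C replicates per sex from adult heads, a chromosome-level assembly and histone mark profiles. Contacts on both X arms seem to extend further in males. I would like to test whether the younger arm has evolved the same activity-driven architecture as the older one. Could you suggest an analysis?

Both arms lack a pairing partner in males, which could make them look alike without any evolved architecture. Simulations predict that an unpaired fibre makes relatively more mid- and long-range contacts even with unchanged chromatin states, probably because it is more flexible. Your essential control is therefore step 5.

1. Downsample raw cis counts to equal coverage for each compared region. Balance each chromosome separately, excluding the first two diagonals. This handles depth but leaves pairing uncontrolled.
2. Take the median signal at each separation and fit log P = a + b log s over the linear range. With 25 kb bins, try 50–375 kb.
3. Compare each male arm with the same arm in females, and judge the shift against differences among autosomes. Confirm it across replicates and normalizations. Expect a slope roughly 0.1 less negative, probably from pairing loss and activity together.
4. Simulate self-avoiding, semiflexible copolymers with 10 kb beads labelled from your histone profiles. Start with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density. Start homologs together and tether about 100% of active, 75% of Polycomb and 50% of other beads, unless you have your own pairing estimates.
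5. Start the copies apart without tethers, change nothing else, and rerun the dynamics so that they refold. Do not substitute phased female cis reads. Those fibres folded while paired, and removing inter-homolog contacts steepens the curve, opposite to the predicted effect of unpairing.
6. Sample a few hundred trajectories per condition, count contacts within 160 nm, and fit slopes as above.
7. Split measured and simulated curves by state. Simulated unpairing shifts all states similarly, whereas real active chromatin decays slowly even when paired. A shift shared by inactive chromatin fits lost pairing, and an extra shift in active chromatin on both arms would support your idea.

The pairing effect rests on one whole-chromosome model, and flexibility was inferred rather than measured. Vary the starting values to see whether your conclusion holds for this species.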